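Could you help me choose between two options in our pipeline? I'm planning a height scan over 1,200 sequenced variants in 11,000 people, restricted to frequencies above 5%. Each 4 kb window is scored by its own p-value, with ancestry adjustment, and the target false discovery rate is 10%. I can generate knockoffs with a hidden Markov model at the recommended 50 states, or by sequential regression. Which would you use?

Start from how you score. Testing one thing at a time lets a real effect spill into everything correlated with it. Stand-ins measure that spill properly only if they receive as much as the originals do. When they receive less, the originals' lead gets mistaken for evidence.

In your scan, windows linked to a height variant could beat their knockoffs without containing anything causal, leaving more than a tenth of your list false. That is the probable reason why 50-state hidden Markov knockoffs can miss the target with marginal p-values. It happens with common variants too, so your 5% cutoff is no protection.

I'd take sequential regression, which holds the target where the other overshoots. Cluster tightly linked variants first, exclude each variant's own cluster from its predictors, and generate five sets jointly.

The evidence is narrow and doesn't condemn hidden Markov knockoffs with joint scores such as lasso coefficients, so validate the particular pairing you use. Put hundreds of simulated traits through the full pipeline on your genotypes, and check that the false share averages 10% or less. Give those traits realistic causal effects, because shuffled heights would leave no signal to spill.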